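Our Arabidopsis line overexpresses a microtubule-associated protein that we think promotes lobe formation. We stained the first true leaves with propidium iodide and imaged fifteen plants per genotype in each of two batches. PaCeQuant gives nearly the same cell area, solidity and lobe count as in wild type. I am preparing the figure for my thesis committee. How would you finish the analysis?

Trace a sample of cells chosen independently of PaCeQuant before presenting this as a negative result. The program can overlook the biggest, most intricate cells. If overexpression produces more of them, their loss shrinks the genotype difference even under identical settings.

Have a colleague mask the image names. In ImageJ, outline all intact, sharply focused cells touching a diagonal through each field, aiming for roughly 90 per genotype per batch. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

Next, superimpose the automated outlines and mark each traced cell as found, split or missed. Lower circularity and solidity among the failures indicate selective loss of lobed cells. Discrepancies in cells measured both ways indicate outlining differences.

Estimate the overexpression effect from each dataset, with plants as replicates. If loss is selective or the effects disagree, base your figure on the tracings. A fixed correction factor is unreliable because the error can vary with shape. Label automated lobe counts as describing detected cells only.

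The bias has not been established for every stain, and your hypothesis could still be wrong. Say "unchanged" only if the traced confidence interval excludes a meaningful difference.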